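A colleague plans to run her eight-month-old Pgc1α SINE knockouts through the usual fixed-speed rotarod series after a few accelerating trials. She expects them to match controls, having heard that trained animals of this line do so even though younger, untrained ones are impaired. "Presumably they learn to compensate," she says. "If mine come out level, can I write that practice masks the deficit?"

She can offer that as a possible explanation, but she cannot state it as a finding. Her expectation is sound: once these knockouts have rod experience, they hold on as long as equally trained controls at each speed. Older experienced knockouts nevertheless do poorly on an unfamiliar reversing rod. However, comparing her mice with a younger, untrained cohort mixes practice with age, and potentially with site and handling. Any of these could account for the level result.

To find out whether her animals are impaired, she should add two 10 rpm trials, reversing about every 15 seconds and lasting up to 5 minutes each, close in time to the familiar test.

To examine the cause, she needs untrained littermates of both genotypes, matched for age, site and handling. Give them two trials accelerating from 0 to 10 rpm, then two each at 16, 20, 24, 28 and 32 rpm, up to 60 seconds long and at least 5 minutes apart. A clearly wider genotype gap in these mice would support her idea.

She should reserve those littermates now, add the reversals, and report any null with its training history.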